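In juvenile, actively myelinating mouse forebrain, ACSA-2 bead selection after debris removal can leave about a third of the sorted cells positive for the oligodendroglial marker O4. Anyone sequencing this eluate as astrocytes may be sequencing a mixture, and contamination that differs between groups can mimic differential expression.

The cause is unknown. Some oligodendroglia may carry the ACSA-2 antigen, or cells and myelin fragments may be trapped nonspecifically. Removing a contaminant by its own marker should help either way.

Deplete O4-positive cells before selecting astrocytes. This removes most of the O4 signal and can raise purity to roughly 85%. It costs an extra sort and possibly some astrocytes, and its effect on gene expression isn't established. The contamination and purity figures rest on thin data, so use them only for planning.

1. After papain dissociation and removal of debris and red cells, block Fc receptors.
2. Label with anti-O4 MicroBeads (Miltenyi 130-094-543), following the datasheet. Pass the suspension through a magnetic column and keep the flow-through.
3. Label the flow-through with ACSA-2 MicroBeads (130-097-678) and collect the retained cells. Two passes through MS columns are workable.
4. Stain an aliquot with ACSA-2-APC and O4-PE, each at 1:75, for 15 minutes at 4 °C. Add DAPI and measure purity by flow cytometry.

Depletion does not guarantee purity. Myelin genes can still rank among the most upregulated hits, so treat them as possible carry-over until you have located the transcripts inside astrocytes. Astrocyte markers among the most abundant transcripts identify only the dominant cell type.

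The problem is known in papain-dissociated cortex and striatum from four-week-old mice of an MBP29-hα-syn colony, a model of oligodendrocyte disease. Age and cleanup method may change the contamination greatly, so for a similar preparation from any line, check by default before sequencing.

Stain your usual eluate from each group for ACSA-2, O4, viability and a cell-permeant nuclear dye, and look for O4 on live, nucleated single cells. When adding depletion, split one suspension to compare astrocyte recovery and, by qPCR, Mag or Mog relative to an astrocyte marker, since beads could mask O4 staining.

ACSA-2 selection alone is right when O4-positive cells are negligible in every group. It also suffices before a fluorescence sort that excludes them, or for single-cell sequencing that captures enough astrocytes.

For bulk sequencing, keep your protocol if O4-positive cells are rare, and try better cleanup first if the signal is mostly debris or doublets. If intact O4-positive cells are common or differ between groups, deplete them, and switch to fluorescence sorting if recovery is poor or myelin transcripts do not fall.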